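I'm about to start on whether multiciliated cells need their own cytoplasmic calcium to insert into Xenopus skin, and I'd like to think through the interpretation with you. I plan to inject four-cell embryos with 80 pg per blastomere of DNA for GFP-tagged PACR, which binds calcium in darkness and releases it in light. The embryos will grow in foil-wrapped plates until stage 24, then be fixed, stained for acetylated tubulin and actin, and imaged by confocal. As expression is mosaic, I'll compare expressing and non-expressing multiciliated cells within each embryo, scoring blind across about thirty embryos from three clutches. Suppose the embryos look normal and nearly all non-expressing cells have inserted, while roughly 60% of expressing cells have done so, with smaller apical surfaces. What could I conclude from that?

Expressing cells carry plasmid and foreign protein as well as a calcium buffer, so that burden deserves consideration. It would have to stop roughly four cells in ten from inserting. Multiciliated cells ordinarily insert while expressing fluorescent fusions from comparable DNA doses, and the embryos look normal, so an effect that large is unlikely. Injection injury and foil wrapping are shared with the non-expressing neighbours.

PACR also contains calmodulin and a calmodulin-binding peptide, which could interfere with endogenous partners. Being tethered together, however, they should mostly bind each other, leaving calcium sequestration as the likelier activity. Light during handling would briefly release calcium and, if anything, weaken the phenotype, while confocal illumination comes after fixation and cannot affect it.

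The result would therefore support a cell-autonomous requirement for cytoplasmic calcium in efficient insertion and apical expansion by stage 24. Partial penetrance fits variable expression and incomplete buffering, so the 60% that insert need not be calcium-independent. The experiment would not identify the calcium source or separate transients from resting calcium. A calcium-binding-deficient PACR at matched brightness would be the best confirmation, and cells expressing it should insert nearly normally.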